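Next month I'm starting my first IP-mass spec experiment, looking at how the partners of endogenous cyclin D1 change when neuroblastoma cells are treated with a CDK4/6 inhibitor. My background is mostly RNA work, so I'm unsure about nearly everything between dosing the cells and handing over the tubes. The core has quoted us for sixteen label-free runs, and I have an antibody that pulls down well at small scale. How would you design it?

I'd use four independent biological replicates of vehicle and drug in one Rb-positive line, splitting each lysate between cyclin D1 and matched IgG IPs. That makes sixteen runs. Start with 1 µM palbociclib for 24 hours, confirming that phospho-Rb falls in the lysates. Choose 2 to 4 hours instead if you want direct effects before arrest.

Harvest two or three subconfluent 15 cm dishes per lysate, aiming for 2 mg of protein per IP. Lyse cold in 50 mM Tris pH 7.5, 150 mM NaCl and 0.5% NP-40 with protease and phosphatase inhibitors. Keep drug in the treated samples' buffers, since it washes out.

Incubate cleared lysate for 2 to 3 hours at 4 °C with about 5 µg of antibody crosslinked to magnetic beads. Wash three times in lysis buffer and three times without detergent, changing tubes for the last wash. Most cores accept frozen beads for digestion, but agree on this first. Process each replicate's four IPs together, guard against keratin, and request a randomized run order.

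Do one full-scale pilot, blotting for cyclin D1, CDK4, p21 and p27, because crosslinking can weaken an antibody. Save inputs from every sample.

For analysis, identify partners against IgG, then compare treatments after normalizing to recovered cyclin D1. The drug often raises cyclin D1 itself, which can make every partner appear to increase. If your line expresses p21, watch for a drop in its binding, since palbociclib may favor p21-free cyclin D1-CDK4. Confirm any such shift with a p21 IP blotted for cyclin D1 and CDK4.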